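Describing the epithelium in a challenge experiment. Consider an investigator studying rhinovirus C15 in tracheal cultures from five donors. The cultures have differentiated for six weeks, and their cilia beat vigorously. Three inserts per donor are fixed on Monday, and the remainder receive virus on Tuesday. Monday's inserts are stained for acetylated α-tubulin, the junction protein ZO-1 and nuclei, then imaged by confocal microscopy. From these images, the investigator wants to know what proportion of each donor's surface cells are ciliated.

An apical tuft of acetylated α-tubulin identifies a ciliated cell as long as nothing has disturbed it. Rhinovirus C can disturb it. Within 12 hours of infection, tubulin may disperse through a ciliated cell while the transcription factor FOXJ1 persists. Such a cell looks non-ciliated, so in infected material identity should be assigned by FOXJ1, with the state of the cilia recorded separately. That effect rests on limited evidence and is not seen consistently across laboratories, so anyone scoring infected inserts should check it against matched mocks.

The inserts in this example were fixed a day before any virus was applied. They are mature and uninfected, and the ordinary tuft count is appropriate. It proceeds as follows.

1. Choose fields by a fixed pattern across each insert, without looking at the tubulin channel, so that densely ciliated patches are not favored.
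2. Collect stacks that include the junctions and the full height of the cilia, keeping acquisition settings constant.
3. Outline the surface cells using ZO-1. Counting all nuclei would add basal cells to the denominator.
4. Score a cell as ciliated if a clear tuft arises within its outline. Use side views where cilia lean over a neighbor, and apply one consistent rule to cells at the edge of the field.
5. Divide tufted cells by all scored surface cells in each insert.
6. Average the three inserts for each donor, and report the five donor values with their spread.

The result describes the ciliated fraction before challenge, and no further stain is needed to obtain it. Indeed, FOXJ1 would answer a slightly different question here, since it also labels immature cells that have yet to grow cilia. The choice of marker needs revisiting only if the investigator goes on to classify cells in the inserts inoculated on Tuesday.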